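A readout that needs little activity can conceal big differences in it. Two things I've been reading suggest this.

Old mice can produce nearly youthful sound emissions from the inner ear despite losing many of the hair cells thought to generate them. The reason is unsettled, though possibly the survivors suffice.

In sea urchin embryos, blocking β-catenin production shortly after fertilization leaves skeleton-forming genes on, although they depend on it. The first brief burst is enough. In both cases, a healthy output says little about how much lies behind it.

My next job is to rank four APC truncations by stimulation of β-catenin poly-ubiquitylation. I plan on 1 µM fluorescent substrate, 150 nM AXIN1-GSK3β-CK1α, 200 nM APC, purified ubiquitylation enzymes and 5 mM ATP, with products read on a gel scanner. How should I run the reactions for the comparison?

Product accumulating from limited substrate also stops reflecting extra activity. Like that early burst, AXIN1's kinases do much of the job unassisted. I would underrate APC and struggle to tell weak variants from dead ones. The embryo calls for an earlier, complete block, but I need some phosphorylation to survive.

I'll therefore inhibit GSK3 only partly, which in this system suppresses the no-APC reaction most. I'll pilot 0 to 20 µM CHIR-99021 with and without wild type, expecting about sixfold stimulation near 5 µM at 30 minutes. Kinase-dead GSK3β will be my negative control, and every comparison tube will get the chosen inhibitor dose before ATP.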